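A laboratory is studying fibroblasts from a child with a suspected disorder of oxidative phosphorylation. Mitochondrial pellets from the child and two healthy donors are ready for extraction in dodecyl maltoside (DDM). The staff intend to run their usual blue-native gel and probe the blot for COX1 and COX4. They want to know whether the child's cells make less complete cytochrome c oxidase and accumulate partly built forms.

Before interpreting a small complex as unfinished, consider whether electrophoresis could have broken it off a larger one. This is a concern for ATP synthase, because Coomassie G-250 can separate its F1 sector from Fo and create an apparent intermediate. Assembly of that enzyme should be measured by high-resolution clear-native PAGE. Here, however, the target is cytochrome c oxidase, or Complex IV, for which blue-native immunoblotting is suitable. The laboratory should proceed as intended.

1. Measure the protein in each pellet and resuspend it in 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0.
2. Titrate DDM on donor material, beginning at 1–2.5 g per gram of protein. Use the chosen ratio for every sample, since unequal extraction can imitate a biological difference.
3. Extract on ice for 15 minutes, then centrifuge at 16,000 × g for 20 minutes.
4. Mix the supernatants with the usual glycerol and Coomassie G-250 loading additives. Load equal amounts of protein on a 3–12% native gradient gel.
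5. Use 50 mM Tricine, 15 mM bis-tris and 0.02% G-250 at the cathode, and 50 mM bis-tris-HCl at the anode, both near pH 7.0.
6. Run at 4°C, starting at 100 V and increasing to 200 V once the samples enter the gradient. Stop before the front runs off.
7. Transfer to PVDF, remove excess dye with methanol, and probe for COX1 and COX4. Include a loading reference, such as Complex II, provided that it is unaffected in the child.

Compare the mature Complex IV band across the three samples using unsaturated exposures. A weaker mature band accompanied by more of the smaller COX1-containing species supports an assembly defect. A weaker band alone shows reduced abundance, which could reflect either poor production or faster breakdown.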